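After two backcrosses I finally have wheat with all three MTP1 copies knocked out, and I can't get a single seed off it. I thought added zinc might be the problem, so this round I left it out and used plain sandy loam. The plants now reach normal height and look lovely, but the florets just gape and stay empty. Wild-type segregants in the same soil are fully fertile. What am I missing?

Most likely your plain loam still supplies too much zinc. Without MTP1, wheat nodes cannot hold back the surplus, and it poisons both anthers and carpels even at levels that allow normal height. Florets gape when unfertilised ovaries swell and push them open.

To get seed, start again with seedlings. Genotype early, wash all soil off the roots so it carries no zinc over, and transplant into equal volumes of sand and perlite beside wild-type siblings. Feed three times weekly until maturity with only 0.005 µM ZnSO₄, about a hundredth of the usual level. Make it up in deionised water with 5 mM KNO₃, 2 mM NaNO₃, 1.5 mM Ca(NO₃)₂, 1 mM MgSO₄, 0.5 mM KH₂PO₄, 25 µM FeEDTA, 5 µM KCl, 1 µM H₃BO₃, 0.6 µM MnCl₂, 0.2 µM CuCl₂, 0.1 µM Na₂MoO₄ and 2.5 mM MES at pH 5.8. The rescue is not established across cultivars, so check that pollen stains black with iodine just before anthesis. If fertility stays poor, compare anther zinc with controls before changing the feed.

The other cause worth considering is a linked background mutation, especially in TILLING material after only two backcrosses. Fertile wild-type segregants don't exclude linkage. Sterility with independent alleles, or rescue by an intact MTP1 transgene, would settle that question.

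Use the ears you have now for diagnosis. Look for small anthers that fail to shed, and stain their pollen with iodine beside a wild-type sample. Then put fresh wild-type pollen on five or six ears with receptive stigmas, and do the reciprocal cross if there is any pollen, including wild-type crosses as controls. Expect no seed on the mutant if the female side is affected too. Bag the ears, since gaping florets readily catch stray pollen.

To keep the line, self plants with five mutant alleles and one intact copy, which stay fertile in compost. Triple knockouts can be far rarer than a quarter, so genotype at least 30 seedlings per knockout needed. If you have no such plants, recover them from your heterozygous parents' seed.

If grain zinc is your goal, I'd move ahead with the double knockouts and one-allele plants at the same time, though gains may appear only with added zinc.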